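Why can more sequencing fail to find something that is there?

Draft bacterial genomes built from short unpaired reads often lack many transfer RNA genes. These sit in repeats longer than a read, which break the assembly and drop out however many reads are added.

When transposon insertions in plants are located by PCR, one end of an insertion may yield plentiful reads and the other none, probably because local sequence affects amplification and alignment.

The mechanisms differ, but both methods consistently shortchange particular sequences.

**Exercise.**

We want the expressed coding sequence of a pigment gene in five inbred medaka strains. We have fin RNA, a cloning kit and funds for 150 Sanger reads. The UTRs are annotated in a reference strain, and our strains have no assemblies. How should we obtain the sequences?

**Solution.** Cloning requires copying whatever transcripts are present, and any that copy badly will be scarce among the clones. They correspond to the missing genes and the silent insertion end, so a minor transcript could pass for the strain's only sequence. Longer reads would rescue the bacterial genes but cannot help here, because the loss precedes sequencing.

In inbred plants, duplicated first exons with different 5′ UTRs can amplify so unequally that the primer determines the majority clone. In these fish that is only a suspicion, so build in the check. Amplify every strain with two non-overlapping 5′ UTR primers, separately, against one 3′ UTR primer. Sequence about twelve clones per reaction. Accept a single sequence if both primers support it and no alternative recurs, splice variants aside. Otherwise, sequence the locus and its upstream region to assign each form to a copy.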